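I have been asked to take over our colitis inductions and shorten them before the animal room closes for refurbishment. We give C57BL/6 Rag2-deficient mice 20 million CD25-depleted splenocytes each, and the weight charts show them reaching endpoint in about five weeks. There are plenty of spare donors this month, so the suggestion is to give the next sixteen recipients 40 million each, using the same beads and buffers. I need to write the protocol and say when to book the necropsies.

My first thought is that twice the cells at the same effector to Treg ratio should be at least as aggressive. But Tregs are rebuilt after transfer, partly by conversion of conventional T cells, and that depends on absolute numbers. Doubling this dose could leave me with mice that stay healthy for months.

Protection takes three things together: around 6 million conventional CD4 cells, B cells (10 million is enough), and CD25−Foxp3+ cells that escape the beads (about 1% of CD4 cells is enough). Forty million splenocytes probably supplies them all. Purified CD4 cells still cause colitis at 6–10 million, but they lack the B cells, so that is no reassurance.

Here is what I will do.

1. I will stain the depleted cells for CD4, CD25, Foxp3 and CD19, and multiply each fraction by the viable cell dose. If 15% are conventional CD4 cells, the proposal takes us from 3 million to 6 million.
2. I will keep the main cohort near 3 million CD4+CD25− cells, or roughly 20 million splenocytes.
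3. If we want more T cells, I will remove B cells or purify CD4 cells. Sorting out Foxp3+ cells from reporter donors also works, but risks deaths before four weeks.
4. I will pilot any new dose beside the old one and book histology for day 28, since protected mice may never reach endpoint. Humane endpoints still apply before then.
5. I will measure Foxp3+ cells among blood CD4 cells on days 14 and 28. By day 28, roughly 3–4% suggests disease and 8–9% protection, though neither is a validated cutoff.
6. I will let the sections decide, because weight gain and plentiful total Tregs can coexist with severe colitis.

The evidence for these thresholds is thin, and our microbiota or depletion efficiency could shift them. Even 30 million would need a pilot. I cannot promise an earlier finish, so I will ask to start sooner.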